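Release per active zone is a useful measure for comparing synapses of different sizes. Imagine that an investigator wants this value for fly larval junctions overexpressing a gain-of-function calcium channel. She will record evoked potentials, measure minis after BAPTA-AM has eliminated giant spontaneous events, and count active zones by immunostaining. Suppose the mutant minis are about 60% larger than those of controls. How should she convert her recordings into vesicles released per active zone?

Release per active zone equals E/(qN), where E is the evoked response corrected for nonlinear summation, q is quantal size and N is the active zone count. Any overestimate of q therefore makes each zone look weaker.

The mean mini is an uncertain choice for q here. Minis at such junctions can remain enlarged despite chelation, possibly because some comprise several vesicles. If the true quantum is unchanged, using their mean lowers the result by nearly 40%.

A workable alternative, not yet shown to be superior, takes q from evoked release. In a few untreated preparations of each genotype, the investigator stimulates in 0.14 mM calcium, or 0.1 mM if multiquantal responses persist, so that most trials fail. She reads q from the first amplitude peak above the failures, aiming for 80% failures and about 100 successes if it is unclear.

Without a resolved peak, she should report amplitudes and failure rates instead. A peak matching the enlarged minis justifies using their mean. If the peak is normal and below that mean, she should try it as q, with E measured at working calcium.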